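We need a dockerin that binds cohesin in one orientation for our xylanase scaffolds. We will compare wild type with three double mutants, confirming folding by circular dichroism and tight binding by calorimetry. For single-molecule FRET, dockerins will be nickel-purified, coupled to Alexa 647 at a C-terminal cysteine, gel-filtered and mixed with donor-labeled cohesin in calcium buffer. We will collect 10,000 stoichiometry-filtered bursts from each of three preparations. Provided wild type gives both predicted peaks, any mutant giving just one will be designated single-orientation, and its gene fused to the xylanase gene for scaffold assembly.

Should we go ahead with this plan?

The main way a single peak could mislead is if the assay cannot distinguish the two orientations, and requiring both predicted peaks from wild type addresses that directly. That control has a limit, however. It shows that both modes survive labeling when the interface is intact, without showing that their proportions are unchanged. What would the same label do to a mode already weakened by mutation? Alexa 647 is bulky and charged, and it faces different neighbors in the two orientations. It could push a weakened mode below detection, and that mode would then return in the dye-free xylanase fusion. Calorimetry would still report tight binding through the favored mode, and all three preparations would agree because they share the label.

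A single peak therefore leaves the unlabeled mutant's second population unknown, anywhere from negligible to substantial. Hold the fusion step until orientation has been measured without dye. I would pull on unlabeled mutant complexes by force spectroscopy, since opposite orientations should bear load differently, with wild type alongside to verify two distinct signatures. Moving the dye could add support, but the choice of mutant should rest on the unlabeled measurement.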